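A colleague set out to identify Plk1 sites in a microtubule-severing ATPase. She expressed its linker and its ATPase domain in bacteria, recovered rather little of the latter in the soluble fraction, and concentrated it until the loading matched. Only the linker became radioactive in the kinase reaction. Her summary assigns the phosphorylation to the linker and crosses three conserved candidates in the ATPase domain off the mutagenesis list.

Those three candidates should be marked unresolved. Matching the loading does nothing to correct misfolding, which can silence a large fragment whose smaller parts label well. She should subclone some 120 residues spanning the candidates, with the ends in predicted loops, record solubility, and rerun both sizes with active and inactive Plk1. Another blank calls for shifted boundaries, until short, soluble versions have had a fair test. Consistent labeling by active kinase restores the candidates to her list, whatever the linker's brightness. She must then verify them in native protein, where they might be buried.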